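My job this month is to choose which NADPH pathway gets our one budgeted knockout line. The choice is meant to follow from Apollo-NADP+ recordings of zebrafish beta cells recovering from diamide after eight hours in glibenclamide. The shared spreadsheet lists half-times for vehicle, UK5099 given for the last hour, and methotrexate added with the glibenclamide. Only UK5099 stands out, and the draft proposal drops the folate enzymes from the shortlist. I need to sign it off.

I cannot drop folate on this evidence. Eight hours of methotrexate can hide its contribution, perhaps by inhibiting NAD kinase so that stress never expands the NADP+ pool. Before choosing, I will repeat the full eight-hour stress with 50 µM methotrexate or vehicle for just the final hour. I will compare end-of-washout anisotropy minus pre-diamide anisotropy, because this treatment lowers the plateau while leaving half-time similar. If it falls below vehicle in stressed fish only, folate stays on the shortlist. Confirming the kinase mechanism would take direct pool measurements.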